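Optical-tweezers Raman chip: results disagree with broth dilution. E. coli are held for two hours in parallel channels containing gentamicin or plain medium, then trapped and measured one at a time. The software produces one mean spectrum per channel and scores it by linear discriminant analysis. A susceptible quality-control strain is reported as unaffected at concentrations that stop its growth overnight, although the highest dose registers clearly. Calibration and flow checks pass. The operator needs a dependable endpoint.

Likely cause: Near the minimum inhibitory concentration, some cells gain nucleic-acid signal and lose protein signal, others do the reverse, and the remainder look untreated. Trapping the cells does not alter this biology. The channel mean cancels the opposing responses, and a linear discriminant cannot separate two tails from their centre even when given individual cells.

Check: Export the background-corrected, normalised spectra. From each, including the controls, subtract the mean of the same strain's drug-free channel in that run. Plot histograms of the leading principal component scores, and look for treated cells on both sides of the controls. Do not discard these as bad trapping events.

Remedy: Train a radial-kernel support vector machine on the full differences, labelling untreated susceptible cells "no effect" and those at inhibitory doses "effect". Classify every trapped cell and let the majority decide each channel. The endpoint is the concentration at which the majority becomes "effect".

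Verification: Accuracy on your chip needs establishing, so compare both analyses with broth dilution on days excluded from training.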